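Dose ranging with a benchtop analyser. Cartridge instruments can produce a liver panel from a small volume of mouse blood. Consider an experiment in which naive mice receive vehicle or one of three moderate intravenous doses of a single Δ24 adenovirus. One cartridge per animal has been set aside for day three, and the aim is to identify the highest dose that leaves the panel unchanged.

Allow two cartridges per animal, and read ALT and AST at about 12 hours as well as at 48–72 hours. Compare each dose with vehicle sampled alongside it. Day three alone can miss a transient rise associated with capsids killing Kupffer cells. An early panel alone misses the potentially severe injury linked to hepatic viral gene expression. A dose qualifies only if both panels pass. Certain vectors cause only early changes in BALB/c mice, but reports conflict, so verify the timing with a short time course in your own system.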